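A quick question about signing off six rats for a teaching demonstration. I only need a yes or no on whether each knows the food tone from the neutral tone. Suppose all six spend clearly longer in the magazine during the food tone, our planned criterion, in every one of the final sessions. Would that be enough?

Yes. A single magazine measure causes trouble when a rat appears to fail, since an animal with little difference in time may still discriminate in entries or latency. In your case every rat passes, so there is no apparent nonlearner to misjudge, and a combined score could rescue nobody.

Use time during the tones, before food arrives, and file each rat's session averages for both cues, with entries and latency listed for the record. Then sign off all six on your planned criterion.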